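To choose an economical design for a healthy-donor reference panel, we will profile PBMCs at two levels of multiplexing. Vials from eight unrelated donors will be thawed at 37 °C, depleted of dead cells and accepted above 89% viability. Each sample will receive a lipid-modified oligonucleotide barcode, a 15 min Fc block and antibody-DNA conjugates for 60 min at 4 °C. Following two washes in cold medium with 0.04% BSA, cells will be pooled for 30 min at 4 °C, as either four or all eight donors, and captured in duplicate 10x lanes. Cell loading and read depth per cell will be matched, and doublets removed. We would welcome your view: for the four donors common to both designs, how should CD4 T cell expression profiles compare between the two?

The main biological difference between the designs is that each cell meets seven foreign donors instead of three, so allorecognition deserves consideration. Roughly a few percent of T cells can respond to a given mismatched donor, and activation induces genes such as CD69 and NR4A1 quickly. However, that requires sustained contact with antigen-presenting cells, receptor signalling and new transcription. The donors meet only after staining, in suspension, for 30 minutes at 4 °C, where all three are strongly suppressed. Loading adds only a brief warmer interval before lysis. To shift the average profile, many cells would have to respond under these conditions, which is very unlikely. Thawing and handling may leave a stress signature, but they precede pooling and are common to both designs.

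A second consideration is sample identity. Some barcode exchange and ambient RNA are expected, and the extra donors alter the composition of that background. Cold handling and high viability should keep both small, affecting mainly trace counts of abundant or donor-specific transcripts. Undetected same-donor doublets also fall from about a quarter to an eighth of all doublets, but this involves only around one percent of cells at ordinary loading.

Finally, matched loading gives each donor about half as many cells in the eight-donor pool. With an illustrative 8,000 singlets per lane and 35% CD4 T cells, that is roughly 700 instead of 1,400 per donor across two lanes. Sampling error rises about 1.4-fold, which matters for rare subsets but little for the overall profile.

The four shared donors should therefore show essentially the same CD4 T cell profiles in both designs, with differences close to those between duplicate lanes at equal cell numbers and no added activation signature. Eight-donor pooling is the economical choice, provided the lower cell yield covers the rarest subset of interest.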